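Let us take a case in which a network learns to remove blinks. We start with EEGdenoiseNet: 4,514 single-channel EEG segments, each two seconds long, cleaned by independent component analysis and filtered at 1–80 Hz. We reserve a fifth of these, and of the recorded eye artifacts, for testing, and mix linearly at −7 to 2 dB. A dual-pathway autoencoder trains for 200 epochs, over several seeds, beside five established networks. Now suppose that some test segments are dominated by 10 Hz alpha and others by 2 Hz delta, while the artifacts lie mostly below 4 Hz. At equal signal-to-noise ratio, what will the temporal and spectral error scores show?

Linear mixing at equal signal-to-noise ratio fixes the artifact's size relative to the EEG, but not how easily the two can be separated. A 10 Hz rhythm lies well away from most blink power, so suppressing slow activity costs little. A 2 Hz rhythm shares the blink's band, and a single channel offers no spatial information. The network must rely on waveform shape, with only about four cycles in each segment, and will tend to remove some real delta or leave some artifact.

The preparation of the reference could affect this comparison. Independent component analysis may remove genuine slow activity or leave ocular residue, so some apparent delta may not be cerebral. That limits physiological claims, but the scores are calculated against the very segment used in the mixture, and the overlap remains whatever its origin. The 1 Hz filter edge likewise leaves most 2 Hz activity intact, so it cannot erase the contrast.

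Scaling and scoring could also matter. Delta segments often have larger amplitudes, but the artifact is scaled to each segment and the usual relative errors are normalised to the clean signal, so amplitude largely cancels. The spectral score ignores phase and can forgive a slow wave with the right power but the wrong timing. It may therefore show a different-sized gap, although lost delta power and residual blink power still count against it.

Both temporal and spectral relative errors should be higher for delta-dominated segments than for alpha-dominated ones, with lower correlation to the reference. The gap should generally be clearest towards −7 dB, and both groups should improve towards 2 dB. The dual-pathway autoencoder and the five comparison networks should share this ordering, though its size will vary. Reporting the two groups separately will reveal a loss of slow activity that a pooled score would hide.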